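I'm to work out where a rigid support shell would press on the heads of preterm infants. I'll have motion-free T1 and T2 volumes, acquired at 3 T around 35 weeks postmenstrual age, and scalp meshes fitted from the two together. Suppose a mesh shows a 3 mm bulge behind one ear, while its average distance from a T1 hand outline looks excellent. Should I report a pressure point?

Contact depends on the worst spot, so that average tells me little. Including T2 can leave a neonatal fit locally far from T1 tracings, and merely removing it may leave the largest error almost intact. Thresholding T1 can shrink that error greatly at little cost to the mean. I need the intensity that maximises w0 × w1 × (m0 − m1)², with w each side's voxel share and m its mean intensity. The evidence covers one tool and acquisition, so I'll also inspect a T1-only fit. I'll report the bulge only if the thresholded outline and underlying image show it.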